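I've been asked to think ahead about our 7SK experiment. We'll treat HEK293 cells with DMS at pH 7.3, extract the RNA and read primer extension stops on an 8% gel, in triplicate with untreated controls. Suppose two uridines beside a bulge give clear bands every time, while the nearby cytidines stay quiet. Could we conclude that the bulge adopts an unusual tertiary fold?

The argument would move from unexpected chemistry to unexpected shape, taking the identity of the reacting base for granted. But reactivity depends on what a base is as well as where it sits. When sequencing can't distinguish two forms of a base, a difference between them is easily credited to the surroundings.

Our uridines come from cells, so either could be pseudouridine, which seems to be more reactive towards DMS. We could end up proposing a fold to explain a modification. Replication wouldn't protect us, since both would reproduce.

I'd report the bands as possible pseudouridines, with local environment as the alternative. The link rests on one RNA and findings elsewhere are mixed, so it needs testing on ours. I'll treat about 30 micrograms of DMS-free total RNA with 0.17 M CMCT in urea-bicine-EDTA near pH 9 for 10 minutes at 37 °C. After precipitation, four hours at 37 °C in 50 mM sodium carbonate with 2 mM EDTA, pH 10.4, should strip ordinary G and U. A surviving stop, absent without CMCT, would mean that the site is probably an accessible pseudouridine. If a scorable site reacts only with DMS, I can then consider an ordinary uridine in an unusual environment.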